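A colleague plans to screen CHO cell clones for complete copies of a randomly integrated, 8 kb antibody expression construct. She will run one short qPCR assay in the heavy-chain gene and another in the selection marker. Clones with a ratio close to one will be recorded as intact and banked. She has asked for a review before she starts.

This screen could certify a clone that has lost its light-chain gene. Random integration breaks constructs at varying positions, and her ratio registers only damage to its own two amplicons. She should tile the construct with overlapping amplicons, divide each by the marker, and investigate any repeatable drop. Intact plasmid in host DNA supplies the baseline. In high-copy clones, intact copies can mask a broken one. The panel's sensitivity in CHO cells may differ from that for cervical HPV, so I recommend validating it against junction sequencing before using it to choose clones for banking.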